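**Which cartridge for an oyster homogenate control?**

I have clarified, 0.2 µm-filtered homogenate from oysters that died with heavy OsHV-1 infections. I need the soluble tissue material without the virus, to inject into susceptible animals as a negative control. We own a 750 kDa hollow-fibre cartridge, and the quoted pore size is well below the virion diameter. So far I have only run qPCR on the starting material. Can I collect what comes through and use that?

**Best answer**

Test whether the permeate kills susceptible oysters, and let that decide your membrane. Start with 500 kDa. Ratings are nominal and pores vary, and a 750 kDa cartridge can pass around 5% of OsHV-1, infectious particles included. Starting from millions of genomes per injection, that leaves hundreds of thousands, which can kill about as effectively as the original homogenate.

Concentrate about 10 ml tenfold, then restore both fractions to the starting volume with virus-free seawater. Run qPCR on each and multiply concentration by injection volume to get the dose per animal. Inject separate groups with feed, retentate, permeate or seawater. You want the feed to kill while the permeate group survives as well as the seawater group. Until then, treat any qPCR-positive permeate as infectious. If it kills, refilter or use a lower cutoff, bearing in mind that tighter membranes probably remove more host protein.

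The evidence for 500 kDa is thin, especially for homogenate loaded directly, so check your own cartridge. Even full survival does not prove that no virus remains.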